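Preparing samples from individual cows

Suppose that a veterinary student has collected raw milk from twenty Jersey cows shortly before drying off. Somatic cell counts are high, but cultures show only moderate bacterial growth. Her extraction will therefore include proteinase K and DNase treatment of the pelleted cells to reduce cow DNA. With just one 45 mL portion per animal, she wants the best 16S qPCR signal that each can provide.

Before any centrifugation, she should mix each portion with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE. Otherwise, casein packs into a clot around the cells and probably obstructs the proteinase K. A brief EDTA treatment of that clot is no substitute, even when the amount seems chemically adequate. With host depletion, early addition gives roughly three to four times the signal, or a Ct almost two cycles lower. Support for this figure is still thin, so she should confirm it by trying both orders on replicate portions of spare milk.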